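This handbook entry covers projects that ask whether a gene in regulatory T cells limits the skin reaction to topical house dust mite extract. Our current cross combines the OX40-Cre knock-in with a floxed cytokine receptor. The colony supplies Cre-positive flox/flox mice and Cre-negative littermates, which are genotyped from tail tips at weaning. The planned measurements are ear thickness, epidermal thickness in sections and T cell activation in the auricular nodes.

1. Use the bred mutants as donors for this assay. The driver also recombines throughout much of the healthy epidermis and its follicles, so littermate comparisons mix keratinocyte and T cell effects.
2. Pass one Cre copy through mothers, because male germline recombination is common.
3. Keep Cre-positive pups with a strong deleted tail band, which epidermis alone could produce. Test sorted B cells and Cre-negative littermates for inherited deletion.
4. Inspect a Rosa26 reporter in healthy skin, and measure receptor deletion in sorted keratinocytes and T cells. Few alleles have been examined, and OX40 staining can miss recombined skin.
5. Reconstitute irradiated, congenically marked, Cre-negative hosts with mutant marrow or Cre-positive marrow carrying wild-type alleles. This essential step keeps the epidermis normal. Confirm chimerism after eight to twelve weeks, then apply extract.
6. Choose Rag-deficient hosts if surviving regulatory cells could mask the effect. Transfer large numbers of purified T cells if other marrow lineages must be excluded.
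7. Give wild-type marrow to mutant and control hosts. A T cell effect should track the donor, while a skin effect should track the host.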